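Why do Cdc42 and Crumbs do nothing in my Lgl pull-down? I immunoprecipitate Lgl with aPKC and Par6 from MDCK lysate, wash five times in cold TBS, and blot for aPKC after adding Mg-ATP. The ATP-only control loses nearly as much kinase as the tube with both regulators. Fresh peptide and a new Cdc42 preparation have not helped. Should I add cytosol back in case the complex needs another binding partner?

Try ADP first. Five washes can strip the ADP left after phosphorylation, so ATP enters an empty pocket and skips the slow exchange your regulators are thought to promote.

Soak the beads in buffer with 10 µM ADP and 10 mM MgCl₂, choosing a time beyond which ATP-only release no longer drops. Without washing, add 100 µM ATP with or without regulators, and follow release for 15 minutes at 16 °C. Include unloaded and no-ATP controls, since the evidence for this explanation is indirect. Try cytosol if preloading makes no difference.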